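When does a poor reading just mean that I looked too soon? Mouse stem cells can be grown into a model of the barrier between blood and brain, but take about a week to become tight. Nobody knows why. On the two-day timetable of many human models, sound cultures appear leaky.

Reactive ceramics for bone repair offer another example. They can pass a brief test for damage to red blood cells and still destroy many overnight, perhaps by gradually altering the fluid's chemistry. Both verdicts depend on a clock set for faster events.

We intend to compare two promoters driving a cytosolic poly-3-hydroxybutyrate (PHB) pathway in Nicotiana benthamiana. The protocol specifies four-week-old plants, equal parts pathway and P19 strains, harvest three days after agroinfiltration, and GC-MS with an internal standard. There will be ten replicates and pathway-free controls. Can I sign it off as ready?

Day 3 is another borrowed deadline, chosen for protein expression, and whatever lags behind it will be recorded as missing. Polymer is my late-sealing barrier, and my two promoters, like the ceramics, could look identical only because nothing measurable has happened yet. I might abandon two good constructs.

I won't sign yet. These leaves can contain no detectable cytosolic PHB during the expression peak on days 3–5, probably because accumulation is slow. Getting in ahead of possible toxicity is no help if there is nothing to measure. My revision will repeat the infiltration on day 5, using fresh cultures on the same marked areas, controls included. On day 13 I will note damage and freeze about 100 mg per sample. Before comparing promoters, I will confirm that the reference construct clears both background and the quantification limit.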